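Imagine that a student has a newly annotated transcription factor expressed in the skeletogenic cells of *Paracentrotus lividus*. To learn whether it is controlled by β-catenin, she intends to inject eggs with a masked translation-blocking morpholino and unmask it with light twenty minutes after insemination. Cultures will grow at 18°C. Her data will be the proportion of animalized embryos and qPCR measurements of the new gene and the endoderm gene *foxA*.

**1. If the embryos are animalized and lack *foxA*, what would normal expression of her gene prove?**

It would settle nothing. This treatment leaves skeletogenic transcripts within roughly twofold of controls despite their dependence on β-catenin. Most embryos become animalized anyway, and *foxA* is lost even with release at 4 hours, so neither observation shows that the block came soon enough.

**2. How should she change the experiment?**

Above all, she should inject plain morpholino into unfertilized eggs, because that removes skeletogenic expression. She should compare these embryos with controls and her light-treated group, adding *tbr* as a skeletogenic marker. Samples at 10 and 15 hours will separate activation from maintenance. In situ hybridization will reveal changes hidden from qPCR, such as the sparse, patchy *tbr* cells left by her original schedule.

**3. Which result decides the matter?**

The deciding result comes from the pre-fertilization block, once it has removed both *tbr* and *foxA*. She should call her gene dependent if it disappears too, and independent only if its quantity and spatial pattern both match controls.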